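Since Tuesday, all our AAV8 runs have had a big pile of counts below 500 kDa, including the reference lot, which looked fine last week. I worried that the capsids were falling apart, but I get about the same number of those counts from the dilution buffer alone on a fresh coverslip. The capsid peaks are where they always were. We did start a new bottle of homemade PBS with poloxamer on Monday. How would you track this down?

The new bottle is the prime suspect. Buffer alone gives the same counts and the capsid peaks haven't moved, so there is no sign that your AAV is falling apart. Most likely the poloxamer is too concentrated or came from a poor stock, followed by particles from the water, bottle or filter, then precipitate or microbial growth. Check Monday's calculation first: the usual 0.001% is a 1 in 10,000 dilution of a 10% stock, and a tenfold slip is easy.

Then record a minute each of ultrapure water, commercial PBS, your homemade PBS without poloxamer, the commercial PBS with freshly added 0.001% poloxamer, and the suspect bottle. Use fresh wells and identical settings, and compare absolute counts. Include last week's buffer if any is left.

If only the suspect bottle is bad, discard it and remake it. If adding poloxamer brings the counts back, replace that stock. If your plain PBS is dirty but the water is clean, look at the salts, glassware and filter, and check whether calcium or magnesium went in, as they can precipitate with phosphate. If everything is dirty, try bottled water and another batch of coverslips and gaskets, then clean and re-oil the objective. Persistent counts with mirror-image peaks at positive and negative mass suggest noise, so look for a new source of vibration.

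Make the replacement in a clean plastic container and filter it at 0.1 or 0.22 µm, discarding the first few millilitres because filters can shed. Filtering won't remove excess poloxamer. Meanwhile, you can dilute into plain commercial PBS in low-binding tubes immediately before measuring, though you may lose some capsids to surfaces.

Once the blank is clean, rerun the reference lot and one of this week's samples. If their empty to full ratios match the earlier values, you can keep the runs since Tuesday, counting only the capsid region. Blanking each new bottle will catch this next time.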